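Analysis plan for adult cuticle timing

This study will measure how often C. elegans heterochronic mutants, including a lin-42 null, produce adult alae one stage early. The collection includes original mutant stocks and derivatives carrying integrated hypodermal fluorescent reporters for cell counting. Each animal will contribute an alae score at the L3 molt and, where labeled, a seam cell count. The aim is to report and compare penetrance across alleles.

Marked and unmarked strains will not be pooled by allele, because a multicopy reporter can make a severe allele look mild. In lin-42 nulls, scm::gfp can nearly abolish precocious alae and mlt-10::gfp greatly reduces them, while elt-5::his-24::mCherry appears to preserve them. Effects in other mutants or with single-copy reporters are unestablished, so each combination will be tested against its unmarked counterpart. Normal seam counts and normal marked wild types will not count as validation.

Paired strains will be hatched onto food at low density and staged by a landmark verified through observed molts. Null cultures will be seeded at over four times the required number to allow for arrest.

Alae will be graded by DIC as absent, partial or complete. Fisher's exact tests will compare the any-alae and complete-alae fractions. Twenty animals per strain will screen for gross suppression, and about 100 will be scored where precision within ten percentage points is required.

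Where a reporter shifts either outcome, penetrance will come from the unmarked strain. Any apparent genetic suppression will be confirmed without reporters.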